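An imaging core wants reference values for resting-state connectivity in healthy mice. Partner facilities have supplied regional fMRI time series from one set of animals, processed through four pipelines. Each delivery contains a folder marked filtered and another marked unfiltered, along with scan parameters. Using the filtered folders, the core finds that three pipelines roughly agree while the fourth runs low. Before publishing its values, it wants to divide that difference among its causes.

Confirm from the signals which pipelines really filtered, then measure the gap again with filtering equalised. The reason follows from how the folders were made.

Let x be a pipeline's unfiltered series and y its nominally filtered series. When filtering is the final step, Y(f) = H(f)X(f), where H is the response actually applied. If the step was silently skipped, H = 1 and y = x, whatever the folder says. So compute max |y − x| for each mouse and pipeline on a common atlas. Zero proves that the option was inert.

Equality would also arise if both folders held filtered data. Since power scales by |H|², spectra separate these cases. Build the frequency axis from each facility's repetition time and look for collapse beyond the upper cutoff. The lower cutoff is ambiguous because drift removal acts there too.

Now average z = arctanh(r) over a network's edges. For pipeline p, write z(p) = u(p) + d(p), where u is the unfiltered value and d is the shift from actual filtering. Within one mouse,

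observed gap = [u(A) − u(B)] + [d(A) − d(B)].

Ranking documented differences assumes that the second bracket roughly cancels. If B never filtered, it equals all of d(A). Comparing verified unfiltered series gives the first bracket, and subtraction estimates the mismatch. Expect hundredths in z, with most of a large gap persisting, but measure it, since that expectation rests on sparse human evidence.

Across many conditions, model edges by pipeline, filter, atlas and their interactions, with random intercepts for site and mouse within site. Because d(B) = 0 dilutes the filter effect and mimics an interaction, refit without B.

With the atlas fixed, also compute mean within-network minus mean between-network correlation, checking region order and alignment if it approaches zero.

Report the verified mismatch and its size first. Assign the remainder to motion regression, scrubbing, slice timing, smoothing or registration only after varying each alone.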